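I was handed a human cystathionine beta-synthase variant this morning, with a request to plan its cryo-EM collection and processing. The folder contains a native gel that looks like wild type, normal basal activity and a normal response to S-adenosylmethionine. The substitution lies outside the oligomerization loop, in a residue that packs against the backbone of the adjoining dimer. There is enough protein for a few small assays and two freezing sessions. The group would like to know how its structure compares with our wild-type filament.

A quick run through our filament workflow could describe a rare scrap of polymer as the structure of this variant, while ignoring a grid covered in dimers. Nothing in the folder excludes that. Dimers can catalyze and respond to S-adenosylmethionine, and oligomer bands in a gel do not prove that long filaments exist in ice. The residue's position is my best clue, and it tells me to look for single particles first.

I will start by checking that backbone contact in the model and seeing whether the residue reorients on assembly. Either makes it an interface residue, loop or no loop.

Next I will measure unfolding beside wild type and, if I can get one, a nonpolymerizing construct. I need ΔTm, the variant's melting temperature minus the wild type's. Heat relieves this enzyme's autoinhibition, so I will also preheat aliquots across a temperature range, assay them and compare the temperatures giving half-activation. Values several degrees low would add to my concern, though a less stable domain could cause them too.

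For processing, I will measure one dimer in the model, blob-pick at that size and extract in a box 1.5–2 times its longest axis. A second, larger pick will catch tetramers. Helical symmetry stays off. Tracing gets added only if raw images or reference-free classes show filaments.

I must also freeze wild type at the same concentration in the same buffer, or missing filaments will mean little. If I cannot tell weak association from grid damage, I will try mass photometry or a concentration series.

The activator condition gets its own solubility test and its own screen, since it could promote short filaments or precipitation.

The imaging evidence behind this caution is preliminary, and interface variants can keep their filaments. I will promise no particular population until I have seen the grids.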